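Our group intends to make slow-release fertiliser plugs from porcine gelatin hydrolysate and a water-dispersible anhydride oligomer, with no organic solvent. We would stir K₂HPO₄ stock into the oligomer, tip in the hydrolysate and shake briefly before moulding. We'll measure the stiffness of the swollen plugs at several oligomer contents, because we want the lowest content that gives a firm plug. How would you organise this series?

A plug gets its stiffness from links formed between peptide amines and the oligomer's anhydride groups, but oligomer content may not be the only thing your readings reflect. In some gelatin peptide gels cast with dimethylformamide and K₂HPO₄, briefly mixing in the peptide last lowers stiffness. Whether that carries over to your water-based formulation is unknown, so find out before you compensate with extra oligomer.

At one middling oligomer content, make three sets of three plugs.

1. For the first set, blend hydrolysate and phosphate thoroughly for no less than 30 s, until any white cloudiness has gone. Add the oligomer afterwards.
2. For the second, follow your present plan.
3. For the third, use N-methylpiperidin-3-ol as the base to provide a benchmark.

Swell and measure them all alike. Should both phosphate sets fall short of the benchmark, look again at the amount of base and the curing time. Should all three agree, choose whichever order is convenient. Should the first set outperform the second, run the entire oligomer series from clear premixes.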